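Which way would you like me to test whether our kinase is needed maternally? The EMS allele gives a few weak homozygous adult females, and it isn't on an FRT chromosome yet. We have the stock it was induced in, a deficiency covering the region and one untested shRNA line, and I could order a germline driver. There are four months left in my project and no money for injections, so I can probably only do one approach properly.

I'd put the EMS allele over the deficiency and test those mothers. It uses what you have, gives a first answer in about a month, and may produce healthier females, since the homozygotes' weakness could come from other EMS hits.

1. Cross the balanced allele to the balanced deficiency in several uncrowded bottles at 25°C, after checking that the breakpoints remove your kinase. Cross the starting stock to the deficiency as your matched control.
2. Collect nonbalancer virgins, and record their frequency and health. Keep allele/balancer sisters as a second control. The starting stock itself, or your allele over it, may hatch poorly if that inbred background carries recessive defects.
3. Mate 15 to 20 females per cage to wild-type males, with yeast paste for three days. If females are scarce, use small groups in vials.
4. Score about 200 eggs from each of three cages per genotype after 36 to 48 hours, recording egg output too. Controls should hatch at roughly 85% or better. Repeat from independent crosses.
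5. DAPI stain 0 to 3 hour embryos to separate unfertilized eggs from developmental defects. If hatching is normal, try heterozygous mutant fathers to test for zygotic rescue.

Order the maternal triple driver, MTD-GAL4, now as insurance, and decide at about week three. If the allele/deficiency females are absent or too sick to lay, switch to RNAi, provided the hairpin is in a germline-competent vector such as VALIUM20 or VALIUM22. Include a control hairpin and measure knockdown by qPCR in early eggs. If MTD-GAL4 blocks oogenesis, a later-acting maternal tubulin driver may get you embryos. One hairpin leaves off-target effects open, and a negative result means little without good knockdown.

Germline clones with ovoD are the better test of a strictly germline requirement, which hemizygous mothers cannot establish. However, recombining onto FRT, verifying recombinants and making clones could consume most of your four months, so I'd leave that for whoever follows you.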